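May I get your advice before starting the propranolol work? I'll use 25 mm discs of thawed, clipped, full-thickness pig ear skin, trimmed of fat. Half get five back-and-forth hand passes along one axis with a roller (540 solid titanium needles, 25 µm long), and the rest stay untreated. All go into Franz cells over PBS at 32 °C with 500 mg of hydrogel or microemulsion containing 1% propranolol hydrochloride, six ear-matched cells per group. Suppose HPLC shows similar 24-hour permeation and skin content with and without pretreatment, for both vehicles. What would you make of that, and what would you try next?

The comparison assumes that rolled and untreated discs differ by having channels through the stratum corneum. In pig ear that layer is roughly 20 µm thick, so a 25 µm needle must enter to almost its full length to cross it. Full-thickness skin, however, can deflect by roughly a hundred micrometres or more before puncturing, and its furrows and clipped stubble are at least as large as these needles. Most will only indent or scuff the surface, and extra passes add little depth. Both groups therefore probably retain an essentially intact barrier.

Damage from thawing and clipping is shared, but need not cancel, because leaky controls would conceal the benefit of new channels. That would require substantial damage, which is less likely with carefully handled skin than failure of such short needles. Ear matching corrects neither problem.

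Similar permeation and skin content would most likely mean that the roller did not perforate the skin. They would not show that microneedles cannot help propranolol, whose largely ionised form should benefit from aqueous channels. Before starting, confirm that the specification really is 25 µm and not 0.25 mm. Then test spare discs for electrical resistance before and after rolling, which also exposes leaky starting skin, and look for pores with methylene blue and sectioning. If the length is correct, change to needles of roughly 500 µm, applied with controlled force on a firm backing. Once perforation is confirmed, run both vehicles, including early samples to resolve lag time and flux.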